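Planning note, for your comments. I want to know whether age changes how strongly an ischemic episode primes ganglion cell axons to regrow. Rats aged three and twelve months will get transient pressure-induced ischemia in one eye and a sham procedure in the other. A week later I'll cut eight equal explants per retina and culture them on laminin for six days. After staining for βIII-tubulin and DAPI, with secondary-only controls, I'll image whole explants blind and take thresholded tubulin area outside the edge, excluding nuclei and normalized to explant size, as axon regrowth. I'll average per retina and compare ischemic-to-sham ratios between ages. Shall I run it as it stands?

Is the comparison built soundly? I think so. Averaging per retina avoids treating explants as independent animals. Blind imaging limits bias. The sham eye accounts for baseline growth at each age. Could it respond to the other eye's injury? Perhaps, but I expect that effect to be smaller than the direct insult.

Is all the tubulin outside the edge axonal? Inside a normal retina, βIII-tubulin is a good ganglion cell marker. I trust it less after injury and six days of culture. Glia and other cells can migrate onto laminin, and some reactive or dedifferentiated cells can express it. Do the controls catch that? Secondary-only staining cannot reveal real expression in the wrong cell. Excluding nuclei removes only the nuclear footprint. The cytoplasm and long processes would still count as axons.

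Would the ratio cancel this? I doubt it. Ischemia activates Müller glia, so the extra area could fall mainly on the treated side. That response may also vary with age. A difference in glial outgrowth could then look just like a difference in priming.

What about the neurons that supply the axons? Pressure-induced ischemia kills many ganglion cells within a week. The loss may differ between three and twelve months. Explant size does not measure how many remain. A lower ratio could therefore mean fewer survivors, each growing just as well.

How sure am I? I strongly expect cell loss. I am less sure how much nonaxonal staining you will get. Either could bias the very interaction you want to measure.

I would change the readout before running it. First, add an axonal neurofilament stain, and score only double-positive fibers that trace back to the explant. Second, count RBPMS-positive ganglion cells in a matched piece of each retina at explantation, and express regrowth per surviving cell. Then compare your ratios between ages.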